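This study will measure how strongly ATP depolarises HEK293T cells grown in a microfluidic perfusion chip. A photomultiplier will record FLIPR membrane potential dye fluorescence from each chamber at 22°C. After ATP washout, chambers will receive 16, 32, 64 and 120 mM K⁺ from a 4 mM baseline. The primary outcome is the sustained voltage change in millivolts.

Calibration commonly uses Goldman-Hodgkin-Katz voltages with assumed permeabilities, which can understate responses. We will instead regress background-corrected ln(F/F0), where F0 is baseline, on ln(K/4) above 10 mM, allowing an intercept. The slope gives the apparent charge magnitude |z|, and ΔV = (25.4 mV/|z|) × ln(F/F0). This Nernst approach can match clamp within about 10% but requires K⁺ dominance, which HEK cells may lack. We expect |z| near 0.7. Values of 1 upward will flag underestimation. Values well below 0.6 will require electrical verification before use, because weak depolarisation could inflate estimates twofold or more.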